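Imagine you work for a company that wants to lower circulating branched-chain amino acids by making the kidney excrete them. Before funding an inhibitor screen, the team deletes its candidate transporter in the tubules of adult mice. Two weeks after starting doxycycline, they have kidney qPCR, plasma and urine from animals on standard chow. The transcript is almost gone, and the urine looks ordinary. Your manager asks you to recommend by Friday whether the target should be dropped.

A renal physiologist would go straight to the words "two weeks." Deleting a gene does nothing to the protein already in the membrane. Your gut lining replaces itself in days, but your tubule cells stay, and they can keep a stable transporter for weeks. Something like two thirds of it might remain in the cortex, exactly where most amino acids are recovered. So on Friday, you say that the target has not yet had a fair test.

Here is what you propose. First, take pilot kidneys at two, four and five weeks. Separate cortex from medulla, prepare membranes and immunoblot each. Grind up the whole organ, and loss in the medulla can distract you from what survives in the cortex. Co-stain sections with B0AT1 so you can see the proximal tubules. Depletion is one minus the knockout-to-control ratio of normalized signal, and you want about ninety percent in cortex.

Unless the pilot says otherwise, give knockouts and littermates doxycycline at two milligrams per milliliter in two percent sucrose from day zero to ten. Boost on days 28 to 30.

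Next, make the kidney work. On ordinary food, spare capacity can hide a leak that becomes large under load. By day 28, start isocaloric diets of 18 and 40 percent casein. Induce both groups at the same age, or you won't know whether age or diet made the difference.

On days 32 to 34, accustom the mice to metabolic cages, with food available for sixteen hours from lights-off. Collect urine on days 35 and 36, then plasma and kidneys, and repeat the protein check. Run the whole urinary panel, because cooperating exchangers can lose their substrates too. Plasma may stay normal despite a leak, which matters for your drug.

Finally, book a later fallback slot. The evidence for this timing is narrow, and it doesn't tell us how much the booster adds to simply waiting. With the protein gone and the kidney challenged, you can judge the target.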